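Ubiquitination assays are meant to show that a carrier protein hands ubiquitin to a ligase. I read that with truncated HUWE1 ligase, even a carrier unable to hold ubiquitin can promote product, for unknown reasons. Leaving it out stops the reaction, so it looks active.

In fly larvae, the Gal4 driver that switches on muscle transgenes can itself shrink responses to transmitter, also inexplicably. Against wild type, the transgene gets the credit. Both controls remove more than the feature being tested.

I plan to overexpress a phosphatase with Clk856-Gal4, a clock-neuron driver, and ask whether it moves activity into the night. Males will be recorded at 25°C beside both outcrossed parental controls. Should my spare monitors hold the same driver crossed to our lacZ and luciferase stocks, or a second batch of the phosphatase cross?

Only my experimental flies would make a driven protein, and any added load can have effects of its own. That load corresponds to the carrier's presence or the muscle driver, so I could invent a phosphatase function and then replicate it. Neither borrowed remedy is enough: driver-only flies lack the load, and a dead enzyme may still bind partners.

With tim-Gal4, even unrelated proteins can shift day/night activity while period and rhythm strength stay normal. For my driver that is only a suspicion, which the reporter crosses will test. I'll match background, copy number and insertion site, add each UAS-only control, and record about 32 flies per genotype together. I'll claim specificity only if the phosphatase's day/night balance differs from both reporters and from its parental controls.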